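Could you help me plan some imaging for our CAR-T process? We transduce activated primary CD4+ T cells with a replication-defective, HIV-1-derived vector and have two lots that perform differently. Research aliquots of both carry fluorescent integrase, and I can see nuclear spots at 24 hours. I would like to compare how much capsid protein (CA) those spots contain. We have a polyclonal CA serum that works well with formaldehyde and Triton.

Change the preparation before comparing lots. Inside the nucleus, host CPSF6 covers capsids and blocks even polyclonal antibodies, so your usual stain could make both lots look uncoated. Your cells need PF74 to displace CPSF6 and also need methanol extraction, although either is enough in HeLa-derived cells.

Begin with a pilot comparing no treatment, PF74, methanol and both. Check that integrase fluorescence survives methanol and that PF74 clears CPSF6 from nuclear spots without changing extranuclear CA intensity. Judge success by nuclear CA, since CPSF6 can leave while CA remains inaccessible. Repeat this pilot for any new cell type, including macrophages.

Then process each lot as follows.

1. At 22 hours, give live cells 15 µM PF74 or matched DMSO for 2 hours at 37°C. Test shorter pulses and adopt the shortest that works.
2. Attach the cells to coated glass with the drug present, fix in 4% formaldehyde for 15 minutes, and wash.
3. Extract in ice-cold methanol for 10 minutes. Do not count on Triton as a substitute.
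4. Wash in PBS, block, and stain for CA.
5. Segment spots in three dimensions on integrase, keeping those without CA signal.
6. Divide each spot's mean CA intensity by the average for glass-bound particles in that lot's identically stained DMSO sample.
7. Compare integrase spots per nucleus with the DMSO control, because labs disagree on whether PF74 makes spots disappear.

Expect a ratio near 0.5 at the nuclear envelope, as only half of a particle's CA builds its capsid. Nuclear spots may exceed 1 because capsids cluster, so a brighter lot does not necessarily have more CA per capsid or more intact capsids.

PF74 can itself open capsids, expose vector DNA and move complexes out of nuclear speckles. Make any comparison of integrity, DNA exposure, location or native CPSF6 binding in cells that never received it.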